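Why do tidy negative controls mislead? Today's reading offered two answers. The S94A mutation is meant to stop the regulator YAP from working with TEAD, but it weakens contact with another partner, SRF, so TEAD gets credit for responses that do not need it.

Similarly, removing the last residue of a motif that binds 14-3-3 proteins seems to abolish binding in cells. Affinity falls only moderately, but the phosphorylation needed for binding falls as well. Both times, two defects pass for one.

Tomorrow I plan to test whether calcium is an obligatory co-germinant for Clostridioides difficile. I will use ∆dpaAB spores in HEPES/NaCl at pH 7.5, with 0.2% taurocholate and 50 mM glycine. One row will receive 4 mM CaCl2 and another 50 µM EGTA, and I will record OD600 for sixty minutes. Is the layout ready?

I too am abolishing a shared component and expecting only one consequence. EGTA is my mutation, and background calcium is my SRF or phosphorylation. A flat row would persuade me, wrongly, that the signal is obligatory.

Germination appears to need low-micromolar calcium, probably as a cofactor, far beneath its co-germinant range. My negative row must keep that trace, so it will contain ordinary buffer with no added calcium. I will move EGTA into its own 0–50 µM titration. At the lowest blocking dose, probably near 5 µM, I will compare no addition, EGTA, equimolar CaCl2 and both. If calcium rescues without stimulating alone, I will report support for a separate trace requirement.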